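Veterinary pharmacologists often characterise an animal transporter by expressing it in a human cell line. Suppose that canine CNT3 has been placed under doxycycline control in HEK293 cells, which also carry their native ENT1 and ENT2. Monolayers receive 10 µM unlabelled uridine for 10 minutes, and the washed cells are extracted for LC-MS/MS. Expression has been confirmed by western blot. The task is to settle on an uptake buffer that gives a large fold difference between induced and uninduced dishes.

Most people would add dipyridamole, reasoning that closing both equilibrative routes must lower the background. With uridine it can do the opposite. The induced signal may double while the control roughly quadruples, halving the ratio. Mass spectrometry detects the cells' own uridine, and blocking its exit may trap it, although that explanation is untested.

Start instead with 50 nM nitrobenzylthioinosine (NBMPR), which blocks ENT1 and tends to keep controls low. This advice rests on one cell system, so confirm it as follows.

1. Assign induced and uninduced dishes to no inhibitor, 50 nM NBMPR or 5 µM dipyridamole, giving each condition substrate-free blanks.
2. Equilibrate in buffer for at least 20 minutes at 37 °C, then apply uridine and inhibitor together for 10 minutes.
3. Wash four times with ice-cold buffer, lyse in methanol and normalise to protein from parallel dishes.
4. Divide induced by uninduced uptake without subtracting blanks, and adopt the condition with the highest ratio.

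Repeat this for each new substrate. Gemcitabine, for example, can give its best ratio with dipyridamole.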